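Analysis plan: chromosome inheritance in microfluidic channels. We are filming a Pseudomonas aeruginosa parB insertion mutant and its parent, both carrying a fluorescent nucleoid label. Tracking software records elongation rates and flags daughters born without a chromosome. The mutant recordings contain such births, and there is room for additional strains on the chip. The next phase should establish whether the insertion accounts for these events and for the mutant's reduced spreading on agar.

The decisive step is to return the native parB locus to its wild-type sequence. Our primary comparison will be between that revertant and the mutant. Supplying another copy is an unreliable test, because plasmids can overproduce ParB, and a single-crossover integrant can retain segregation and motility defects while both Par proteins look normal on blots. Filming individual divisions does nothing to remove this problem.

1. We will integrate a wild-type exchange construct carrying sacB, save the intermediate, and select excision on sucrose. PCR and sequencing must show that the backbone, duplication and insertion have all gone.

2. Parent, mutant, intermediate and revertant will be loaded at the same growth phase and fed from one reservoir. Matching matters because minimal medium or stationary phase can roughly double the mutant's anucleate fraction.

3. We will score about 1,000 newborn cells per strain to detect the defect and at least 5,000 before declaring full rescue. With no empty daughters among N, the 95% upper bound is approximately 3/N. This assumes independence, so we will sample many channels and separate cultures. Birth frequencies will be judged against the parent on the same chip.

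4. Swimming and swarming will each be assayed on plates. Faster elongation alone will not count as rescue.

5. Matched cultures will be blotted for ParA and ParB and immunostained for ParB, which normally forms two to four symmetrical foci in most growing cells.

A recovered revertant will assign the defect to the exchanged region, however the intermediate behaves. A verified revertant that stays defective will prompt a search for secondary mutations. Recovery cannot exclude effects on neighboring genes or ParA, which is lost in parB nulls. We will therefore also examine a partial deletion retaining ParB's first 90 residues, which should preserve ParA.

Evidence for integrant failure is qualitative and limited to one allele and background, and its cause is unknown. We will measure any partial improvement in our own intermediate.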